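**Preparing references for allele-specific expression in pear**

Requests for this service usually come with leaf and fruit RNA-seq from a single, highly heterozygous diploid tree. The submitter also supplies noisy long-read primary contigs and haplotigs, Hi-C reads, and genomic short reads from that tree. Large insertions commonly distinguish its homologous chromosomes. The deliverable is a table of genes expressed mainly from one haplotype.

1. Edit FALCON-Phase's placement script to report each placed haplotig from zero to full length, still located by alignment. Otherwise, unaligned ends are discarded, and their lost alleles can appear silent. Skip this if default losses are small.
2. Compare Merqury results for the input and the combined phases. Missing heterozygous k-mers should barely increase. This verifies retention, though not correct phasing.
3. Identify allelic differences by aligning unzip-style haplotigs to the phased primary before counting RNA reads. Pseudohaplotypes duplicate primary sequence where haplotigs are lacking, giving hemizygous genes a false second allele.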